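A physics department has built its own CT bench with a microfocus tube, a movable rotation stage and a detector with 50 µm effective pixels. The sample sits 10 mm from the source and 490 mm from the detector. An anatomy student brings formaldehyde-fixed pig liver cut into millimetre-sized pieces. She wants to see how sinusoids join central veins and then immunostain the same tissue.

**1. What voxel size will she get, and what should she try first?**

Voxel size equals effective pixel size × R1/(R1 + R2), with R1 the source-to-sample distance and R2 the sample-to-detector distance. Here, 50 × 10/500 gives 1 µm, which puts several voxels across a sinusoid. That does not guarantee visibility, because the faint boundary between tissue and wax can vanish in a brief scan.

She should begin with unstained paraffin, but use a narrow core, many hours of exposure, drift correction and phase retrieval. Laboratory instruments can show cells this way. Since labs report mixed success and liver can be hard, she must check her bench against stained sections of the scanned core.

**2. What should she do if the sections show sinusoids that the scan misses?**

She should freeze-dry other pieces without staining them, since air gives about three times the density step that wax does. She first uses offcuts to choose acid strength, timings and exposure, and confirms that the dryer accepts ethanol.

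She then acidifies the fixed tissue with acetic acid, washes it in phosphate-buffered saline and desalts it in ultrapure water. Next she dehydrates it in ethanol, snap-freezes it and lyophilises it to a steady mass. She secures it in a dry, sealed, thin-walled tube, letting no adhesive or wax enter the pores, and scans it. Finally, she rehydrates it, embeds it in paraffin and cuts sections for H&E and immunostaining. Vessels serve as alignment landmarks, with allowance for distortion.

**3. How far can she trust the dried specimen?**

Its arrangement should be largely faithful, but it may retain just two-thirds of its length and around 30% of its volume. The method rests on a little, mostly descriptive, evidence from human liver. She should therefore measure her pieces before and after drying, search for cracks and ice damage, and test every antibody alongside an adjacent piece processed normally.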